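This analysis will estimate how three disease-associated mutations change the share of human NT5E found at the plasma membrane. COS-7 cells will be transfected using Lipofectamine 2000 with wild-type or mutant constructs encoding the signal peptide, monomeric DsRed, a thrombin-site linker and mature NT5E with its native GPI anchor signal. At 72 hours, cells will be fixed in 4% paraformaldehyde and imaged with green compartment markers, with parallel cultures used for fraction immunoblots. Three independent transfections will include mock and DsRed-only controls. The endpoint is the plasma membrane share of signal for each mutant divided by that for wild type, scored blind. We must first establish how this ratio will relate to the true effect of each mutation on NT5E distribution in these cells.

Your ratio will track the true effect as long as the reporter follows NT5E and does not treat mutant and wild type very differently, so I would look first at the tag. DsRed adds roughly 26 kDa and could in principle hinder folding or export. However, it is monomeric, follows the signal peptide and is separated from NT5E by a linker, leaving the C-terminal GPI signal free. This is the usual arrangement for tagging GPI-anchored proteins. A modest proportional loss of surface delivery in all constructs cancels in the ratio, and altered catalysis would not affect your endpoint. To change the conclusion, the tag would have to trap much of the wild type or selectively rescue or destabilise a mutant. Nothing here suggests either, and the first would be obvious in your images.

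The other concern is red signal becoming separated from NT5E, through linker cleavage or survival of DsRed in lysosomes. Ordinary culture medium contains little active thrombin, as serum carries an excess of inhibitors, so extensive cleavage is unlikely. Some lysosomal fluorescence is plausible by 72 hours and could inflate the intracellular share. It would have to be a substantial pool that differed between constructs to create a false defect. Your compartment markers would reveal such a pool, and the immunoblots let you compare the images with the distribution of full-length fusion.

I would therefore expect the ratio to be a reasonable estimate of each mutation's relative effect in these COS-7 cells. It should be near one for a mutant that traffics normally and well below one for a mutant retained inside the cell, with the exact value approximate. Proceed as planned, using the same imaging settings and cells of comparable brightness, and report the result as a change in the plasma membrane share of cell-associated NT5E.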